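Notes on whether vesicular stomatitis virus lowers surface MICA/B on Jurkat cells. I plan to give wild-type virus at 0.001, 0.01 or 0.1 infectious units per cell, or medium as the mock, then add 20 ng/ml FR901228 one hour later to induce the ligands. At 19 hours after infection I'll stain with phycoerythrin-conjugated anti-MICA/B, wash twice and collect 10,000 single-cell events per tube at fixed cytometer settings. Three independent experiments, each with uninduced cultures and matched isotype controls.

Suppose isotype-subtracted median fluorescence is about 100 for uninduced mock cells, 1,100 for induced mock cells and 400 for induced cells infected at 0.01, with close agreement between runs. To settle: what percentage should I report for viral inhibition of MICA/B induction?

Let's separate induction from baseline. The drug adds 1,000 units in mock cells, while infected cells reach 300 above that same baseline.

Can so little virus move a median? Only about 1% of cells start infected, but with roughly six-hour cycles and tens to hundreds of progeny per cell, we could reach most cells by 6 to 12 hours, while the ligands are still accumulating.

Could we just be measuring death? To drag the median from 1,100 to 400 alone, dim dying cells would probably need to approach half our events. Most cells are infected late, and lysis lags infection by many hours, so that is the less likely explanation. The mock also shares the drug's toxicity. A viability dye would confirm this, and matters most at 0.1, where killing starts earlier.

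We should report about 70% inhibition of induction, from 1 − 300/1,000, at 0.01 infectious units per cell and 19 hours. This assumes uninduced infected cells also read near 100; otherwise we subtract their own value from 400. The alternative figure, 64%, describes the fall in total surface signal.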